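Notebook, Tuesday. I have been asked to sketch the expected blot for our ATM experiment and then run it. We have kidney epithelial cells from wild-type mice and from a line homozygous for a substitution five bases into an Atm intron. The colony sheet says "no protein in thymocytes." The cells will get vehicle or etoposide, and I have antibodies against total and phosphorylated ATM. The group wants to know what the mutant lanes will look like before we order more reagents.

My first impulse is to draw two empty lanes, but that blank belongs to thymocytes. Position +5 lies outside the nearly invariant first two donor bases, and all the coding exons are still there. Kidney cells might splice some transcripts correctly or skip an exon in frame. I know that GCN2 Atchoum, a +6 allele called protein-null in macrophages, still gives protein in fibroblasts with or without UV.

So I will draw a total ATM band, perhaps faint, in both mutant lanes. It belongs in the vehicle lane too, since the protein need not be activated to be present. This is only an expectation. The Atchoum evidence is unquantified, assay sensitivity may play a part, and our allele could be a true null.

What I most need is a third genotype, namely kidney epithelial cells with a validated Atm deletion. Without them I cannot tell leftover ATM from background.

I also need to look up the epitope and see which skipped products would keep it. Size will not help much. At 0.11 kDa per codon, losing 50 codons costs about 5.5 kDa, which I am unlikely to resolve on a protein of roughly 350 kDa.

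I will treat all three genotypes with vehicle or etoposide, lyse straight into denaturing buffer and run the six samples side by side. An empty phospho lane would not prove that protein is missing, so I need both antibodies. I will make twin membranes, because peroxide quenching leaves the first antibody in place and could depress the total signal in treated samples.

If the band appears in all three genotypes, I will suspect cross-reactivity. If only the deletion lacks it, I have residual ATM, and I will divide the mutant's loading-normalized signal by the wild type's. I would then mark the line as potentially leaky, with protein function unknown, and recommend the deletion for anything requiring complete absence.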